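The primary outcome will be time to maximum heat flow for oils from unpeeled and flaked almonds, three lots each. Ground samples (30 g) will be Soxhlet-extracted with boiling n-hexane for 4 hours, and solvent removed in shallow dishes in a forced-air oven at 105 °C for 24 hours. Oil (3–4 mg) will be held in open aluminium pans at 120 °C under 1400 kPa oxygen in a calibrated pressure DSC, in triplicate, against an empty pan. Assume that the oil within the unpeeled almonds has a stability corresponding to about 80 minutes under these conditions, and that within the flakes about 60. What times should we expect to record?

The DSC measures only the resistance to oxidation that survives preparation. Boiling hexane should cost little, since it is near 69 °C and its vapour largely excludes air. The oven is much harsher. If oxidation roughly doubles per 10 °C, 60–80 minutes at 120 °C corresponds to about three to four hours at 105 °C. Even allowing severalfold slower oxidation in air, 24 hours in shallow dishes should consume most or all of the antioxidant protection. We should instead remove solvent under vacuum at about 40 °C and finish under nitrogen. As written, expect both oils to peak far earlier than 80 and 60 minutes, possibly within minutes, with their difference shrunken or lost.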